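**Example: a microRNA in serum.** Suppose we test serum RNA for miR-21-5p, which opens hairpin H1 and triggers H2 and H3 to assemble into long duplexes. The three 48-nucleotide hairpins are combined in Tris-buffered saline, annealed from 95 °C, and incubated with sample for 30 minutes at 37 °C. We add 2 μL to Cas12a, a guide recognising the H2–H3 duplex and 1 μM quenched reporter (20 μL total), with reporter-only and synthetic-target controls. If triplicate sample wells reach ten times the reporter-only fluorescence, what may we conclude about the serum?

I start with what makes the fluorescence: Cas12a cuts the reporter when its guide finds the H2–H3 target. It never sees the microRNA, so I need to know whether that duplex can form without it.

The circuit works only because the hairpins are kinetically trapped. The assembled duplex is the more stable state, and miR-21 merely provides a route to it. Here all three hairpins are heated to 95 °C together, which melts the protective stems and lets complementary strands meet as they cool. Rapid cooling would favour hairpins and reduce the damage, but I would expect ordinary annealing to make appreciable H2–H3 product before any sample is added.

Would that be enough to matter? Hairpins are typically used at tens to hundreds of nanomolar or more, so even 1% assembly would leave roughly 0.01 to 1 nM activator after the tenfold dilution. Cas12a turns over many reporters per activator, so this could readily give ten times background, and it probably dwarfs the scarce miR-21 from serum.

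With no miR-21 at all, then, I would still expect bright wells. The reporter-only control lacks hairpins and would stay dark, while the synthetic-target control would light up either way.

I can't conclude that the serum contains miR-21-5p, let alone how much. I would fold each hairpin separately, mix them only after cooling, and run a complete no-target reaction alongside an extraction blank. Only signal clearly above those blanks, read against a synthetic dilution series before the reporter is exhausted, would support detection.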